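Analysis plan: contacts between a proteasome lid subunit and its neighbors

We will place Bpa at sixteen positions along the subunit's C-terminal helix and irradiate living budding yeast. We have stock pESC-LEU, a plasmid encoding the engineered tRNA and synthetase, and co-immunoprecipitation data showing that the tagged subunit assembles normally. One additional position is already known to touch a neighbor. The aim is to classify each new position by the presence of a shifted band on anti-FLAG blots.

Only constructs made on a repaired backbone will be scored. Stock pESC-LEU carries tRNA3-Leu beside its marker, and this leucine tRNA gene is reported to greatly impair Bpa incorporation. Using the vector as supplied could therefore turn true contacts into blank lanes.

1. We will locate the gene in the plasmid sequence, regardless of annotation. It starts 463 nucleotides ahead of the LEU2 start codon. Any substitute LEU2 vector will receive the same inspection.
2. After confirming that HpaI and SfoI cut nowhere else, we will remove the segment between their sites in the gene, purify the blunt-ended backbone, and religate it. Our fallback is deletion by inverse PCR, preserving the LEU2 promoter.
3. We will accept a clone only if its junction sequence is correct and it supports growth without leucine.
4. We will replace the galactose promoters with the subunit's own promoter and coding region, followed by a triple FLAG tag and a non-amber stop. Each mutant will receive one amber codon, and the parent will serve as a control.
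5. Before completing the panel, we will grow a few mutants with and without 0.5 mM Bpa. Substantial full-length protein without Bpa will be treated as background readthrough. Complementation will not count as proof of incorporation.
6. We will expose cells on ice to 365 nm light, delivering about 54 kJ per square meter over 15 minutes. The known contact must yield a shift that requires both Bpa and light before any negative is interpreted.
7. New positions will be scored by that same criterion. Negatives will be recorded as having no detected cross-link, since Bpa reaches only about 3 angstroms.

Support for the interference is qualitative and limited to one vector, and its mechanism is unresolved. We will therefore also put the known-contact mutant on the stock backbone to measure the difference in our strain.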